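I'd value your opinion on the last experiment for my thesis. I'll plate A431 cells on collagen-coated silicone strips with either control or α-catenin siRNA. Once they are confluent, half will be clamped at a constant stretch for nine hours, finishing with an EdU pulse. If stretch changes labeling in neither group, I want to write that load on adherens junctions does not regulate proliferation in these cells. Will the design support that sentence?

That sentence could dismiss an effect your design cannot see. Stretch alone doesn't clearly alter A431 labeling, but it lowers labeling under focal adhesion kinase (FAK) inhibition, and α-catenin knockdown removes that response. Stretch probably conceals it by activating growth-promoting FAK. Different labs report different outcomes, so establish yours this way.

1. Run clamped and relaxed strips with vehicle and with 10 µM PF-573228 in one session, dosing from two hours before clamping until fixation.
2. Use 20% uniaxial stretch for eight hours, with 10 µM EdU during the final two.
3. Show that the drug prevents a stretch-driven increase in FAK phospho-Tyr925, that cells remain attached, and that relaxed strips still label.
4. Compare clamped-to-relaxed EdU ratios. If the drug's is lower, exclude drug-induced stretch sensitivity with a second FAK-blocking method.
5. Most importantly for your design, do the siRNA comparison under that same inhibition. Measure depletion, as leftover junctions can preserve a response.

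Add the inhibited strips now, and write the conclusion once you have scored them.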